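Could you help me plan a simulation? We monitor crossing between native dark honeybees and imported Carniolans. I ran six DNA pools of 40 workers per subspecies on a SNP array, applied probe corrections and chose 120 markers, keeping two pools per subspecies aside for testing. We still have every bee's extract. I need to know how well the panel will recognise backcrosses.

Ordinarily you would simulate from the reserved pools, but they share any exaggeration of divergence that pooling causes, even after correction.

First genotype some pools' bees individually. Calculate panel Fst both ways against the same comparison population, and take the gap as your inflation. Next, in both subspecies, change frequencies of 0 and 1 to 0.025 and 0.975. Redraw every frequency f from Beta(200f, 200(1 − f)), accepting the first value nearer the other subspecies. Reduce the 200 until Fst drops by at least that gap, then simulate. Treat this as a cautious heuristic, checked only on simulated hybrids.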